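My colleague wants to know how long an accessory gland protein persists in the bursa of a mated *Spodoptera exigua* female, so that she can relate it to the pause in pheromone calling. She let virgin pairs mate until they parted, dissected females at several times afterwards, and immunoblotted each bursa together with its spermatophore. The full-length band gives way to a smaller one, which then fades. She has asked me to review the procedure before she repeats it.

Natural mating followed by dissection is the right design. It would fall short if she wanted to list purely male proteins or decide whether cleavage needs the female, because a dissected spermatophore has been exposed to both sexes' secretions. For those questions, she could separate the pair after five minutes and collect the spermatophore that the male goes on to finish alone. Her question, however, is how long the protein lasts in the bursa. Whatever the female does to it belongs in the measurement.

She should repeat the work as follows.

1. Pair virgins of matched age during the dark period, record when coupling starts and ends, and leave them undisturbed.
2. Assign females to sampling times in advance, using the same definition of time zero throughout. Sample closely during the first hour and continue to at least eight hours, since cleavage can be quick and disappearance takes longer.
3. Dissect several females at each time, keeping each bursa with all its contents as a separate sample.
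4. Snap-freeze after a short, consistent delay, and extract in a fixed volume with protease inhibitors.
5. Load the same fraction of every extract. Include virgin male accessory glands to show the protein before transfer, and virgin bursae to reveal any cross-reacting bands.
6. Quantify the intact and smaller bands separately within the linear range of detection, with a common reference sample on each blot.
7. Plot both against time, alongside calling scored in a parallel group of mated females.

Her report should describe cleavage as occurring inside the female without assigning the enzyme to her, since males can supply proteases too. A match in timing with calling would also leave causation open. Neither point calls for a change in how she collects her samples.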